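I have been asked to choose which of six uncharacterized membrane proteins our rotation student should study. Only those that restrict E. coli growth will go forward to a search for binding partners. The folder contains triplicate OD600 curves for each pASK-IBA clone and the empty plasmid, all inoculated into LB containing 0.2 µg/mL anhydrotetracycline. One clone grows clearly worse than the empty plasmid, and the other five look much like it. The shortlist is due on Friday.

An empty tet-inducible plasmid can itself slow E. coli when anhydrotetracycline is there from the outset, even at a dose that plasmid-free cells tolerate. My reference may therefore be inhibited, and dropping those five clones could throw away real candidates. I need new curves before I choose.

I will grow three independent cultures per plasmid without inducer to OD600 0.5, where induction is less likely to disturb the reference but can still reveal arrest. Then I will divide each between 0.2 µg/mL inducer and solvent, and read them half-hourly for four hours. For each half, doublings are log2(OD at two hours / OD at induction). A clone makes the shortlist if induction costs it more doublings than it costs the empty plasmid, beyond replicate scatter.

That density has limited support, so I will rank nothing unless the two empty-plasmid curves coincide. Otherwise I will induce later or use less, and verify expression. Negative clones stay in reserve, because so few doublings could conceal a mild effect.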